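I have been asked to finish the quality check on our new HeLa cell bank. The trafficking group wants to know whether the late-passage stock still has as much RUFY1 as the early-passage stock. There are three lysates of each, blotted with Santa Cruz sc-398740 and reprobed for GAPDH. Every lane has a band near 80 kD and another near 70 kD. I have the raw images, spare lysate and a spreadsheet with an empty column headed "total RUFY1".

Before filling in that column, I need to decide which bands count. The sizes fit Rabip4′ and Rabip4, the long and short isoforms, so adding them is tempting. But with sc-398740 in HeLa, the 70 kD band survives RUFY1 knockdown. It is non-specific, and only the 80 kD band belongs in my measurement.

This could decide whether the stock passes. If a steady unrelated band supplies a fraction f of the summed early-passage signal, the ratio I would see is (1 − f) × true ratio + f. Supposing f were one half, a stock that had lost 40% of its long isoform would seem to have lost just 20%.

Here is my order of work.

1. I will run untreated lysate beside a knockdown targeting all RUFY1 isoforms. The evidence on this antibody is limited to HeLa knockdown blotting, and I want to see how our lot behaves.
2. I will box the 80 kD band, keeping the lower band out of both that box and the background box. If the two touch, I will run the spare lysate farther on a fresh gel.
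3. With bands bright on dark, I will calculate S = area × (band mean − background mean) for RUFY1 and GAPDH.
4. I will divide each 80 kD signal by its GAPDH signal, then by the mean early-passage ratio on that blot.
5. I will apply identical boxes to the knockdown lane. Unless the value drops steeply, I need to look for poor depletion or stray signal in my box.

I will also rename the column "long-isoform RUFY1". That form predominates in HeLa, but a little short isoform could be hidden under the unidentified band. If the group really needs a total, we need an antibody validated for both forms.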